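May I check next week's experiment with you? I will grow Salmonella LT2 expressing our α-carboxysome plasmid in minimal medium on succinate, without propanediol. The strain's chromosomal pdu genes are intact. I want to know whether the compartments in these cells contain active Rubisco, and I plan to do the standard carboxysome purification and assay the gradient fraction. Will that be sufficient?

Yes, it will. A second purification matters when LT2 makes carboxysomes and Pdu compartments together, because each standard procedure then recovers its own enzyme's activity and none detectable from the other. Pdu compartments need propanediol as their inducer, however, so your succinate cultures will have none to miss.

Follow the carboxysome protocol as written. After sonication, clarification and pelleting, centrifuge the resuspended material through 10–50% sucrose at 105,000 × g for 30 minutes. Take the 40% fraction and measure Rubisco in that one preparation.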